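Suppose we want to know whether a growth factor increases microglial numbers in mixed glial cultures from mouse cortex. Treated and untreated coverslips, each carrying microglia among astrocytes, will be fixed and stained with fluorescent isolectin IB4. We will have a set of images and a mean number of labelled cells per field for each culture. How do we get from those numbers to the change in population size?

Start with how a cell enters the count: it must be present, and it must be bright enough to score. Let a field hold R round and B branched microglia, and let p and q be the fractions of each that we detect. Ignoring intermediate forms for simplicity, the total is T = R + B, while the lectin count is L = pR + qB.

In fixed mixed rat cortical cultures, IB4 brightly labels only round cells, and branched ones barely rise above background. Thus p is high, q is low, and L falls short of T. Whether mouse cultures behave this way is open, so we must check ours.

Now let n branched cells round up. T stays the same, but L rises by n(p − q). Adding new round cells also raises L, so L alone cannot separate the two events. Nor will one correction factor serve, since L/T shifts with the mixture of shapes. We need a measure of T that includes both forms, which Iba1 or CD11b provides.

The procedure follows from this.

1. Co-stain untreated and treated sister coverslips together, using FITC-IB4 and anti-Iba1 with a Cy3 or Cy5 secondary.
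2. Image at least ten random fields per culture with fixed settings.
3. Score the lectin channel alone, so that the antibody cannot guide your eye.
4. Reveal Iba1. Count all positive cells to obtain T, and note the number M that you missed.
5. Calculate M/T separately for each condition, since treatment may change it. Showing that lectin-positive cells carry Iba1 is insufficient, because that never examines the missed cells.

If the two stains mark the same cells in both conditions, IB4 is adequate for totals in this preparation. Otherwise, keep it for the round subset and calculate the population change as treated T divided by untreated T.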